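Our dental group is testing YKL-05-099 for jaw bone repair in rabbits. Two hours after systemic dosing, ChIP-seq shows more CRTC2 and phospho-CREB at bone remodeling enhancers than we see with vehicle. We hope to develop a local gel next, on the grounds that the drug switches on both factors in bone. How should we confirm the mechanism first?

Part of that response may come from parathyroid hormone (PTH), which a local gel might never raise. In mice, systemic YKL-05-099 can increase PTH enough to give hormone-sized phospho-CREB signals in kidney. Findings vary between laboratories, so your rabbits need their own check.

The priority is a serum series from 30 minutes to 24 hours, covering one, two and three hours. Measure PTH and any hormones that suppress your genes, even if calcium stays normal. Alongside it, compare an unrelated inhibitor such as SK-124, PTH itself and matched vehicles. Verify that the second inhibitor leaves PTH flat while recruiting CRTC2.

Choose each treatment's harvest from a jaw bone time course, since kidney timing may not transfer. For both factors, calculate treated over vehicle normalized density per enhancer, watching for low raw counts.

Changes common to both inhibitors probably reflect SIK inhibition. Changes seen only with PTH and a drug that raises it are probably hormonal, and should vanish under PTH receptor blockade. Base the gel on what persists.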